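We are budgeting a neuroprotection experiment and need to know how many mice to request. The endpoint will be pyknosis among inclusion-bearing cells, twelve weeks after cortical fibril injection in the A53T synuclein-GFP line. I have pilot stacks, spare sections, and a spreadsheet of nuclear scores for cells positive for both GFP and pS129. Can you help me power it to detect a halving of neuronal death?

Recount the pilot before calculating anything. Your spreadsheet omits pS129-negative inclusions, which are uncommon but often accompany pyknosis, so its baseline is probably low. Only rescoring will show how low. Identify inclusions from GFP morphology, blind to pS129, and add phosphorylation status afterwards.

Stain the spares for NeuN and GFAP too, since durable astrocytes may hold around nine in ten late inclusions. Keep marker-negative cells as their own category.

Then take the neuronal pyknotic fraction's mean m and between-mouse standard deviation s. For 80% power at two-sided 5% significance, budget roughly 16s²/(m/2)² mice per arm.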